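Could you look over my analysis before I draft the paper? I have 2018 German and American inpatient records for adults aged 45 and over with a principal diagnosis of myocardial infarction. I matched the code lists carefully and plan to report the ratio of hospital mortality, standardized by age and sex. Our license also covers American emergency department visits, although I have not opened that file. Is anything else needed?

Add the American emergency department deaths to both your numerator and denominator. Germany normally bills patients who die shortly after arrival as inpatients, while American hospitals may bill them as outpatients, so matching codes still penalizes Germany. Count deaths without admission with infarction listed first, E, and calculate (D + E)/(N + E), where D and N are inpatient deaths and cases. Add nobody released or transferred alive. The additions will be few, but may represent roughly a tenth of deaths. Standardize as planned and report both ratios.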